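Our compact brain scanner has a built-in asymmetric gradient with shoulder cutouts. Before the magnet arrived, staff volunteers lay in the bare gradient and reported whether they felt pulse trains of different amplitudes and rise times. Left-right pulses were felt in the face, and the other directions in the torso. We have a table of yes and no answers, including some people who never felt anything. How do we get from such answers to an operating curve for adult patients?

Facial sensation marks the left-right axis as the one whose threshold should depend most on depth and age. Withdrawing the head changes the face's exposure, raising the threshold by perhaps 20 mT/m per centimeter, though your design needs its own estimate.

A person answers yes when zero-to-peak amplitude G exceeds their threshold, which is approximately linear in rise time τ. Centered age and axial offset, φₖ, shift that line's intercept and slope. Assuming logistic scatter between people gives

logit(P) = β0 + β1τ + β2G + Σ(aₖ + bₖτ)φₖ.

People who never respond contribute valid no answers. Setting P to one half gives

G50 = −[β0 + β1τ + Σ(aₖ + bₖτ)φₖ]/β2.

Without measured offsets, outward displacement disappears into β0 and β1 and inflates the curve. An older sample does likewise. The torso axes respond less, so they cannot validate this one.

Therefore, collect left-right responses in the finished scanner from 20–30 adults, young ones included. Image the glabella's position in the RF coil at deepest insertion and 2 and 4 cm outward. Operate below G50 for the youngest, deepest patients.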